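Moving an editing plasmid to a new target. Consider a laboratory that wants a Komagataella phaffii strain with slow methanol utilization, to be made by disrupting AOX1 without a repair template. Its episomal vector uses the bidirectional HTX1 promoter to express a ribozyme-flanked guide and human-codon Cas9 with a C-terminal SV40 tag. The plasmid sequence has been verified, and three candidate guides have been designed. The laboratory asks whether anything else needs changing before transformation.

Keep the nuclease cassette as it is and clone in the three guides. Transform, screen colonies for slow growth on methanol, and confirm frameshifts by sequencing. The SV40 nuclear localization signal becomes a concern in this yeast when it is attached to MAD7, which then usually edits very poorly. That enzyme generally needs the host Set7 signal together with a coding sequence validated alongside it. The nuclease here is Cas9, for which human codons and SV40 are an established, effective combination, so there is no reason to rebuild the vector.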